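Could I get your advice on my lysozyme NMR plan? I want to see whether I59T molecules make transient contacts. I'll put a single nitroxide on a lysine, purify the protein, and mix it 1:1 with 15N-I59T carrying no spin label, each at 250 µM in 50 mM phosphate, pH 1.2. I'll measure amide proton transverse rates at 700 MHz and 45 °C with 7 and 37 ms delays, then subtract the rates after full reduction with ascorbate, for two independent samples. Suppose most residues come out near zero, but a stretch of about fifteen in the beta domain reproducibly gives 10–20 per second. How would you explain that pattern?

I start with the size of the signal. Over the 30 ms between delays, an extra 10–20 per second costs about 25–45% of the intensity, which is readily measurable. Since the spin label and the 15N are on different molecules, a paramagnetic effect must be intermolecular.

Could random collisions do it? Freely diffusing nitroxides give roughly a few per second per millimolar at exposed amides, so 0.25 mM should contribute around 1 per second or less. That is about tenfold too small, and it would affect exposed residues all over the protein. By comparison, an amide 8–10 Å from a nitroxide in a complex experiences roughly several hundred to a thousand per second, so contacts populated at a few percent would suffice.

I also wonder about the chemistry at pH 1.2 and 45 °C. Acid can degrade nitroxides and slow their reduction, but lost label or incomplete reduction would shrink the difference. Ascorbate could instead shift the pH and alter exchange broadening in this destabilised protein. However, a few millimolar ascorbic acid barely perturbs roughly 60 mM of free acid, and a change large enough to matter should visibly move peaks or alter their intensities more widely.

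I would explain the pattern as transient, preferential contacts between I59T molecules, bringing that beta-domain stretch close to the labelled lysine of a partner, probably in a small, rapidly exchanging population. The near-zero residues rarely approach that label, although they could take part in contacts that this single labelling site cannot see.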